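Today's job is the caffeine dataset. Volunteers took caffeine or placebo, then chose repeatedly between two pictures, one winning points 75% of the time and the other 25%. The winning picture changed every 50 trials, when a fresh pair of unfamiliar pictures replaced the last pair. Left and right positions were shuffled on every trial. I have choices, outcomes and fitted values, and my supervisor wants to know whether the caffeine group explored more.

My first thought is to count choices of the lower-valued picture. Before doing so, I should ask whether anything left over from one block could push people towards the worse picture in the next.

That happens when the same two options swap their odds. Values update quickly while the habit of choosing the former winner lingers, so habitual choices get counted as exploration.

Here, though, each block brings two unfamiliar pictures. The former winner is no longer on the screen, and shuffling positions means that neither button has been the better one for long. Any habit built within a block will generally favour the same picture as the values do. The usual score suits this design.

I will check that the model resets its values for each pair, then take the values as they stood before each choice and drop ties. For each volunteer, I will divide the number of lower-valued choices by the number of remaining trials. Then I will compare caffeine with placebo and report the difference in exploration with its confidence interval.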